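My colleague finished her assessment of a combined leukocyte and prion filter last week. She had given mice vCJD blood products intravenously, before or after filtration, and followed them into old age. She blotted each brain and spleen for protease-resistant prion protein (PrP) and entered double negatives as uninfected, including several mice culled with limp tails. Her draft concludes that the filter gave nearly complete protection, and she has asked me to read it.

The draft may overstate protection. Removing cells leaves soluble infectivity, which limited evidence links to disease that these blots miss. She should perform PrP immunohistochemistry on cervical, thoracic and lumbar cord from all mice, including healthy survivors and age-matched uninfected controls. Specific deposits establish infection. Unexplained tail weakness remains suspect even without them, because PrP-negative disease can transmit. Otherwise negative mice lacking cord sections are indeterminate. She should then recalculate efficacy, one minus the filtered-to-unfiltered attack rate ratio, adding first deposit-positive and then suspected mice, and see whether the protection holds.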